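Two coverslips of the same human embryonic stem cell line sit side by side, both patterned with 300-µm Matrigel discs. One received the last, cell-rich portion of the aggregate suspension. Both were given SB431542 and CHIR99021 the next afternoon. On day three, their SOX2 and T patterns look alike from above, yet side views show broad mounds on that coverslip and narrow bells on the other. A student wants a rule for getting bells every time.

Begin with what produces each image. The marker pattern arises because confinement gives a colony an edge and an interior. Crowded colonies have both, so they usually still develop central SOX2 and peripheral T. A signal shared by bells and domes cannot distinguish them.

Shape appears to depend also on forces, with edge cells moving outward as tension builds centrally. Islands that are full at induction mostly become domes, and the cell-rich coverslip had probably filled. Crowding may disturb those forces, though this mechanism is unproven.

The upper limit follows: bare matrix must remain when treatment begins. Below that limit, more cells tend to make longer protrusions, so very sparse islands are not the goal either. With coverage C defined as cell-covered area divided by island area, the working rule is approximately 0.5 ≤ C < 1 for most islands.

Within that window, start three days of 10 µM SB431542 and 3 µM CHIR99021, changed daily. Beyond it, reseed more lightly. The optimum is not precisely known, so compare day-three protrusion frequency and height at C near 0.5, 0.7, 0.9 and 1.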